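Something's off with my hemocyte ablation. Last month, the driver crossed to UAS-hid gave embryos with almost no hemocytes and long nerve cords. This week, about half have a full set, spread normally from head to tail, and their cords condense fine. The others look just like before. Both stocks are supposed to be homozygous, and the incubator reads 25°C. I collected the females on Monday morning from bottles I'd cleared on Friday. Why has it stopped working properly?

Most likely some of your females weren't virgins. At 25°C they can start mating about eight hours after eclosion, so bottles cleared on Friday will contain plenty of mated females by Monday. They store their brothers' sperm, and the resulting embryos carry only the driver or only UAS-hid, so they have normal hemocytes and cords. Embryos fathered by your intended males still get both, which is why the rest look exactly as before.

I'd set the cross up again:

- Clear the bottles completely, checking for adults stuck to the food or plug, and collect within six to eight hours at 25°C, or about 16 hours at 18°C. Pale females with a dark meconium spot in the abdomen are the safest.
- Hold them in small groups for three to four days at 25°C, and discard any vial with larvae. Eggs alone are fine, as virgins lay unfertilized ones.
- Check for stray males, then add the intended males and allow two days before collecting embryos.

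For a quick confirmation, look at any leftover Monday females that never met your males. Larvae in their vial show that they had already mated.

If verified virgins still give a split, suspect that one stock is no longer homozygous, through a floating balancer or contamination. A heterozygous parent gives half unablated embryos. Look for balancer markers such as Curly or Stubble and unexpected eye colors, then test single males from each stock against virgins from the other. Rebuild or replace whichever stock gives mixed or wholly normal broods. Weak hid expression is a poor fit, since it should give partial ablation rather than two clean classes.

I wouldn't pool this week's embryos with last month's unless you can genotype them independently, because choosing them by phenotype could bias the result. For future Mondays, keep the bottles at 18°C over the weekend, clear them first thing, and collect that afternoon.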